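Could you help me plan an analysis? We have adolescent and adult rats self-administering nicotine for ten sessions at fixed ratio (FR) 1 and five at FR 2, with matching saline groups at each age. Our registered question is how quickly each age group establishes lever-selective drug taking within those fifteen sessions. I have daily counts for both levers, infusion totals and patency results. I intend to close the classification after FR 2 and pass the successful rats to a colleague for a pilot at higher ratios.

Fix each rat's outcome at the first session in which it meets your criteria, and close the scoring after FR 2 as you intended.

That stopping point causes trouble when the aim is to learn how many animals ever acquire. Rats with high intake and no lever preference may discriminate at higher ratios, and leaving them out can overstate a group difference. Your registered question concerns speed within fifteen sessions, however. A delay in discriminating is part of what you are measuring, so the early classification is the right one.

I would proceed as follows.

1. Remove animals with failed catheters, and report how many came from each age group.
2. Compute running three-session averages of infusions and of presses on each lever, with the first window ending at session three.
3. Derive an intake threshold for every window from the saline rats of the same age. Use the upper 95% confidence limit of their mean, mean + t × SD/√n, where n counts the controls and t has n − 1 degrees of freedom. This allows for the two ages pressing at different rates without drug.
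4. Record the session ending the first window in which a rat both exceeds the threshold and makes at least twice as many active as inactive presses.
5. Keep rats that never qualify in the analysis, censored at session fifteen. Plot cumulative acquisition and compare the ages with a time-to-event method such as the log-rank test. Give the proportions reached at the end of each ratio too.
6. List the criterion each unsuccessful rat missed, and summarize intake both for all patent rats and for acquirers only.
7. Run the same scoring on the controls to see how often it passes a rat receiving no nicotine.

Describe the unsuccessful rats as not having acquired within fifteen sessions. The successful ones can go to your colleague.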